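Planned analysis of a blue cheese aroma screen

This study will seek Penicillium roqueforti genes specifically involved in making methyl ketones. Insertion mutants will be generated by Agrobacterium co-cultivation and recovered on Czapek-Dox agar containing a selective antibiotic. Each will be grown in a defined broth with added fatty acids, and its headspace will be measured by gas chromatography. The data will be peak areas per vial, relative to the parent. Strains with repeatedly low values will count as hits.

No hit will be called specific until its growth has been compared with the parent's. Recovery on minimal agar after co-cultivation can let through mutants that hardly grow on it alone. Whether P. roqueforti behaves this way is unknown, but a small peak cannot distinguish a poorly nourished culture from one with an aroma defect.

Even rare poor growers could matter. Their share of hits is f × p / h, where f is their frequency in the collection, p is their chance of scoring, and h is the overall hit rate. If they score at ten times the overall rate, they will be ten times as common among hits.

**Cultures.** Hits and parent will be freed of bacteria, purified from single spores and raised on rich medium. Conidia will be washed and suspended at 10^7/ml.

**Plates.** Widely spaced 2 μl spots will go on potato dextrose agar, unsupplemented Czapek-Dox agar without antibiotic, and five sole-carbon media. These will contain 0.17% Yeast Nitrogen Base lacking amino acids and ammonium sulfate, 50 mM KNO3, 1.5% agar and 1% of sucrose, glycerol, ethanol, malic acid or citric acid, with the acids at pH 6.0. Diameter and appearance will be recorded after 7 days at 25°C.

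**Decisions.**

- For hits that are normal on rich agar but weak on Czapek-Dox, we will first try replacing nitrate with ammonium and supplying amino acids, vitamins and nucleobases, in pools and then individually. We will ask whether aroma returns along with growth. This pattern alone will not be taken to identify a biosynthetic gene, because peroxisome defects can also produce it.
- Hits that are weak only on certain carbon sources will be listed as suspected utilization mutants.
- Hits that are weak everywhere will have their peak areas assessed against biomass.
- Hits that grow normally throughout will be our leading aroma candidates.

Every gene pursued will then be confirmed by complementation or independent deletion.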